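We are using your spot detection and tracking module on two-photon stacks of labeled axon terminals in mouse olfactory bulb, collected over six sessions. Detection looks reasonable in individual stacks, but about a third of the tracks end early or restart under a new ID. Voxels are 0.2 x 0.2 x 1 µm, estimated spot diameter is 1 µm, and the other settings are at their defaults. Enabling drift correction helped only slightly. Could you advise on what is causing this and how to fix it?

The likeliest cause is residual misalignment between sessions, which pushes terminals beyond the maximum linking distance. Drift correction typically removes only translation, leaving rotation from head repositioning and local tissue deformation. Missed detections are the next suspect, followed by confusion between neighbors.

To tell these apart, inspect about twenty broken tracks in overlaid consecutive sessions. If the terminal is detected both times but displaced along with its neighbors, the problem is alignment. Register all stacks to a middle session using a 3D rigid or affine transform, ideally based on vessels or axon shafts. BigWarp in Fiji or elastix will do this, and cropping to individual glomeruli helps with local distortion. Then track with drift correction off and a linking distance of two to three times the residual error, typically 1.5 to 2 µm, keeping it below the usual spacing between terminals.

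If the terminal is visible but undetected in one session, adjust detection. Two-photon blur stretches a 1 µm terminal to roughly 2 to 4 µm in z, so keep 1 µm laterally and try 3 µm axially, if your version allows separate values. Confirm that the voxel size imported correctly, normalize brightness across sessions, and lower the threshold slightly. Allow gap closing over one session, but review those links, since they can hide real loss and replacement. For future stacks, 0.5 µm z steps should improve localization.

If IDs jump between neighbors, shorten the linking distance after registration and restrict analysis to well-separated terminals. Also exclude spots within about 3 µm of the edges of the volume shared by all six sessions.

Some breaks will be real, particularly if these are olfactory sensory axons, which are continually replaced. To measure your error rate, image one field twice on the same day, remounting the mouse between stacks, and tune the settings on that pair. If errors still approach your expected turnover, manually curate 50 to 100 terminals per mouse, blind to condition.

If breaks persist and you are imaging a vesicle marker in pups, the puncta themselves may be moving, splitting or merging, as they can in developing cortex. Check with stacks every 30 seconds for up to 30 minutes, and if they travel beyond your linking distance, report net density across sessions instead of turnover.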